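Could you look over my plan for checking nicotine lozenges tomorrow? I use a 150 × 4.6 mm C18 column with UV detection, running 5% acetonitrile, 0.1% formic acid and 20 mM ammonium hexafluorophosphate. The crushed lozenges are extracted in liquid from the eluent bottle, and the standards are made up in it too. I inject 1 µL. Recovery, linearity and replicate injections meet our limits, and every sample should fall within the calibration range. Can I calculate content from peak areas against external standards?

Yes, go ahead. Injections this small can give distorted, changeable peaks when retention depends on a scarce counterion, around 5 mM hexafluorophosphate, and the sample arrives in a solvent such as methanol. Your lozenges and standards are dissolved in the mobile phase itself, with ample salt, so that mismatch is absent.

Keep your injection volume and run your normal suitability checks. Fit area against standard concentration, calculate each concentration as (area − intercept)/slope, and multiply by the extraction volume and any dilution factor to obtain the amount in each lozenge.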